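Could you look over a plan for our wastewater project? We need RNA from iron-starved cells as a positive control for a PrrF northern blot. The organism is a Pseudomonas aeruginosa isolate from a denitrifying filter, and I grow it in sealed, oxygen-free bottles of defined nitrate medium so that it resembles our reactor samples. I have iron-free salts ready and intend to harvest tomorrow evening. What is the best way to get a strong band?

Most people would leave out the iron, but during nitrate respiration that nearly stops growth while barely inducing PrrF or pvdS. A stalled, iron-poor culture could therefore make a useless positive control.

Keep 5 µM Fe(II) in the medium, include 1 mM calcium, and add 10 µM calprotectin, an Fe(II)-binding protein that permits growth while strongly inducing both transcripts. Harvest after about 8 hours at 37°C. Results vary between labs, so first test your isolate at 0, 10, and 20 µM, choosing the lowest dose that raises PrrF while viable counts still climb.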